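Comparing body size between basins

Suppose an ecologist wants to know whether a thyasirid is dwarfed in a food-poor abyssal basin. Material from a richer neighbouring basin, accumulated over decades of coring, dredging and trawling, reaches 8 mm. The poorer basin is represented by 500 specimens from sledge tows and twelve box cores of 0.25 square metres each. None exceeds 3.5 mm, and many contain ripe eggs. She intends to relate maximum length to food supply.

The comparison requires that large animals were equally catchable in both basins. Sledges skim the surface and cores sample small patches, so deeply buried, rare or clustered individuals can escape every deployment. Eggs offer no reassurance, since growth may continue after maturity. The apparent dwarfing could come entirely from the equipment.

Begin by separating the lengths by gear, noting penetration, sieved depth and area. Then, most importantly, locate hauls from the poorer basin that dug deeply and recovered abundant sediment. Search museum lots under other names too, because older shells may be more angular. Match candidates by prodissoconch or DNA.

Cores lacking large animals over a total area A set a 95% upper density limit of about 3/A. Here, 3 square metres still allow one per square metre, or more if they are patchy, and unsieved depths remain unknown.

If deep hauls also stop near 3.5 mm, dwarfing becomes credible. Without them, report the comparison as unresolved. Evidence for missed adults is sparse and provides no factor for adjusting a maximum.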